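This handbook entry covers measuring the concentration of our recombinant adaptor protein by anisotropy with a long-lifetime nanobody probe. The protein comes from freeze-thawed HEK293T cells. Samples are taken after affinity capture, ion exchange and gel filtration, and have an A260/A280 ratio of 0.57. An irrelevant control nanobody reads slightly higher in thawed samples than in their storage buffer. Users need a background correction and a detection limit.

1. Proceed without nuclease. Dissolved DNA and RNA can raise anisotropy in crude freeze-thaw supernatants, but this purified material has the absorbance ratio of essentially pure protein.
2. Spin the sample and read it without probe, because aggregates can scatter polarized light. Subtract any background from each polarization channel.
3. Subtract the control nanobody's anisotropy to correct the remaining nonspecific offset.
4. Calibrate below saturation in matching storage buffer, since additives affect tumbling. Report 3.3σ/slope as the detection limit, using the standard deviation of target-free blanks for σ.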